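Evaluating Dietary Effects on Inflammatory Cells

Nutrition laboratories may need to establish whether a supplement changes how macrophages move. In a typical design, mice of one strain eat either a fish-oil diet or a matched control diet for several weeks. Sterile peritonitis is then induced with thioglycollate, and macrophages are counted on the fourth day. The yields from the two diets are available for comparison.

Yield measures accumulation, which depends on entry and loss together. A diet that slowed both could leave it unchanged. This explanation is plausible but unproven, so check each diet by forcing a rapid exit and by measuring movement in vitro.

1. Pilot the lipopolysaccharide (LPS) batch. Proceed only if it clearly reduces macrophage recovery in control-fed mice.
2. Set equivalence margins and group sizes. For 80% power, allow about 32s²/(ln Q)² mice per arm, where s is the pilot standard deviation of natural-log counts and Q is the fold difference in retention worth detecting.
3. Give 1 mL of 4% thioglycollate intraperitoneally. On day 4, randomize each diet group to intraperitoneal LPS (1.25 µg in 250 µL) or PBS.
4. Lavage four hours afterward. Obtain absolute numbers of live F4/80-positive macrophages, gating out eosinophils.
5. Using geometric means, calculate retention for each diet as R = LPS count / PBS count. Then Q = fish-oil R / control R, and values above 1 suggest hindered exit. Obtain its confidence interval by fitting log counts to diet, treatment, and their interaction, and exponentiating the interaction's limits.
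6. Regardless of the outcome, test LPS-unexposed macrophages from about six mice per diet in transwells. Seed 100,000 cells in serum-free medium with 0.5% BSA over 5 µm pores, with or without 10 ng/mL MCP-1 beneath. Count the underside at 18 hours. Analyze basal and stimulated migration separately, since dividing by baseline can erase a general motility defect.

Conclude that the diet alters migration when the interval for Q excludes 1 and the transwell agrees, even with identical yields. Conclude that it does not only when both assays' intervals fall inside the margins. Anything else is inconclusive or assay-specific. Adhesion, clotting, and death also remove cells from lavage, and diet may change LPS sensing, so investigate disagreement by checking viability and LPS-induced cytokines.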